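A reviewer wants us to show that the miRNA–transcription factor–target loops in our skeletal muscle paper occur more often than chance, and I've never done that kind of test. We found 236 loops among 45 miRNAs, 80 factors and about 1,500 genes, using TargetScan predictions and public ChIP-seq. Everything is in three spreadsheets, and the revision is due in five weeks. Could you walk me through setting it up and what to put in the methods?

Compare your 236 loops with the counts in randomized networks where every node keeps its number of connections, since busy regulators form many loops by chance.

In R, make three deduplicated edge lists with consistent identifiers: miRNA to factor, miRNA to gene, and factor to gene, assuming miRNAs head your loops. Include every interaction passing your thresholds among muscle-expressed genes, because using only loop members biases the test. Merge miRNAs sharing a seed family, after checking that your script reproduces 236, and recount.

Shuffle each list separately as a directed igraph graph, using rewire with keeping_degseq and niter at 100 times the edge count. Recombine, count loops, and repeat 10,000 times, as four runs of 2,500 with different seeds. Swapping can linger among similar networks and exaggerate significance, so check that the runs' histograms, means and standard deviations agree before pooling. If they don't, raise niter tenfold and recheck. Your p-value is (b + 1)/10,001, where b is the number of networks matching or exceeding your count. Repeat with stricter TargetScan and peak cutoffs. Allow about a week.

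The methods could read: "Loop counts were compared with 10,000 networks randomized in four independent runs by edge swapping within each interaction class, preserving in-degree and out-degree, to obtain a one-sided empirical p-value." Add database versions, ChIP-seq accessions, thresholds, peak assignment rules, swap number and seeds. Report the null mean, standard deviation, fold enrichment and z-score, with its range across runs.

If there is no enrichment, say so and present the loops as candidates, since individual loops can still be functional.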